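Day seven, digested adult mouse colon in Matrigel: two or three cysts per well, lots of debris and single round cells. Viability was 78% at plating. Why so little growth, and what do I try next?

My best bet is too little Wnt activity. Colon cultures need added Wnt, so ENR alone or weak conditioned medium gives just this picture. Use 50% fresh Wnt3a-conditioned medium or about 0.5 nM Wnt surrogate with EGF, Noggin and R-spondin, plus 500 nM A83-01. Adding 3 µM CHIR99021 can help if your Wnt is doubtful.

The next suspect is overdigestion, since single cells form organoids far less efficiently than crypts. Your 78% viability is acceptable, but includes stromal, immune and mature cells that will never form cysts. Check the digest every ten minutes, stop while crypts are intact, and include 10 µM Y-27632 for the first three days.

You may also have plated few crypts because they stayed in the tissue or on the strainer. Inspect both, use a 100 µm mesh, spin at about 100 g to leave single cells behind, and seed 200 to 500 crypts per 30 µL dome.

Next time, split one colon between a shorter digest and chelation (10 mM EDTA, 30 to 45 minutes on ice, then vigorous shaking), and plate each in current and fresh Wnt-rich medium. Rescue by medium implicates Wnt, while growth only after chelation implicates the digest, in which case stay with EDTA.

Keep the cysts you have. Pooled into fresh gel with Wnt-rich medium and Y-27632, they may still give you a line.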